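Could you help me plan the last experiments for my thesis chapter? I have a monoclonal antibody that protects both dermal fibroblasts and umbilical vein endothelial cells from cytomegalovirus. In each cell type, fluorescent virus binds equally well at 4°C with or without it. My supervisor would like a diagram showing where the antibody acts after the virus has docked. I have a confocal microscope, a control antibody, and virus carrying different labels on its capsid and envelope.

Hold off on the diagram until you have counted particles at 37°C. Chilled cells may reveal little beyond heparan sulfate tethering, so your antibody could still be preventing a firm hold.

1. Incubate virus with buffer, control antibody or a neutralizing antibody dose for two hours at 37°C. Use those same mixtures for infectivity, a 60–90 minute binding on ice, and the warm assay.
2. Expose warm cells for 20 minutes, switch to virus-free medium with the same treatment, and fix after another 100 minutes.
3. Leave out protease stripping and count every cell-associated particle. The treated-to-control ratio is A.
4. Find the fraction of capsids without envelope signal. Its treated-to-control ratio is P.

Draw the block at stable attachment if A falls, at penetration if P falls, and at both if both fall. Infection well below A × P leaves part of the effect unexplained.

Make one diagram per cell type, because the balance can differ. Evidence that temperature changes the answer is limited, and degradation can mimic poor retention, so fix some wells early too.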